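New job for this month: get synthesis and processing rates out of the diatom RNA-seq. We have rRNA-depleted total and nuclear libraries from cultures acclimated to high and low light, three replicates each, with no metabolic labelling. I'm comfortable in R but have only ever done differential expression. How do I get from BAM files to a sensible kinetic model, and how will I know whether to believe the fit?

I'd fit a steady-state model to intronic and exonic coverage in the total libraries. Without labelling, though, you can only estimate ratios of rates, and synthesis and processing cannot be separated without an extra assumption.

1. Check that you have enough introns, since many diatom genes have none or only short ones. Keep those supported by junction reads, excluding overlapping genes and strongly retained introns. Use intergenic coverage to assess DNA contamination.

2. Count exons, introns and junctions with featureCounts in Rsubread, setting strandedness correctly. Start with genes averaging at least 20 intronic reads per library.

3. Divide by effective length, which matters for short introns. Intronic density estimates precursor, P, and exonic density minus P estimates mature RNA, M. Excised introns can inflate P if they are degraded slowly, so check it against reads spanning exon-intron boundaries, which splicing destroys.

4. Apply the model. At steady state, P equals synthesis divided by the processing rate constant, and M equals synthesis divided by the sum of decay and growth rate constants. Changes in P therefore report synthesis if processing is unchanged. Include measured growth rates when interpreting M, since light alters division.

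5. Test intronic counts in DESeq2 using exon-derived size factors. For changes in P/M, test the interaction between light and feature type, pairing counts by sample. INSpEcT is a packaged alternative with a mode for unlabelled data, but it also relies on assumptions.

6. Analyse nuclear libraries separately as supporting evidence. They give better intron coverage, but also reflect export and fraction purity.

A good fit proves little here because there are more unknowns than measurements. Believe results when introns are enriched in nuclear RNA, introns within a gene agree, and effects survive dropping each replicate. Check that P/M estimates hold up on downsampling, and that known light-harvesting genes respond as expected.

For rates per minute, you need a time measurement. I'd pilot a labelling pulse, or use a transcription shutoff with spike-ins, sampling closely over the first 15 minutes and then out to two hours.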